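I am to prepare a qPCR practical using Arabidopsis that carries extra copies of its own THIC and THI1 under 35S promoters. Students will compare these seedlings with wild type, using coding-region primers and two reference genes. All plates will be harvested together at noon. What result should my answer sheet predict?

Daily rhythms are the obvious worry, but a common harvest time takes care of them. I am less happy that each number merges distinguishable populations, because a large change in one can vanish among the rest. A thawed cartilage microtissue can lose its whole surface layer, probably through osmotic stress, and still score as mostly viable.

My populations are transgenic and native RNA. Here the second can do worse than dilute the first, since it can fall, and students might declare working transgenes silent.

So I cannot promise overexpression. Both totals may sit near wild type despite over ten times the free thiamin. Apparently the native genes are repressed, including THI1, although only THIC has a riboswitch. I will add transgene-specific primers with a wild-type negative control, and have free thiamin and each of its phosphates measured from the same plates. Students will judge the line on those.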